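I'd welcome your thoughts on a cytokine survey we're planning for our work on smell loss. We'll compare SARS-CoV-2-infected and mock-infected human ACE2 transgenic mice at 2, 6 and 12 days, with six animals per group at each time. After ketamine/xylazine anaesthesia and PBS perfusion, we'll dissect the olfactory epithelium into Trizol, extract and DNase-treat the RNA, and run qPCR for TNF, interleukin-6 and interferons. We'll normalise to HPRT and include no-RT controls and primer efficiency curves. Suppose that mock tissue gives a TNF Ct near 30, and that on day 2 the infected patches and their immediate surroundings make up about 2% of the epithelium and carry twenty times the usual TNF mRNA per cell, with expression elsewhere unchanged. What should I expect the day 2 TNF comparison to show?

I first wonder whether TNF will be measurable at all. A mock Ct near 30 is normally within the quantifiable range, and infection adds transcripts, so detection should be fine.

What concerns me more is the averaging that happens in Trizol. Assuming similar RNA content per cell, 98% of the tissue contributes its usual amount and 2% contributes twenty times that. I get 0.98 + 0.40, or 1.38 times mock, which is just under half a cycle.

Could six mice per group resolve that? If I take a rough between-animal standard deviation of 0.5 cycles after HPRT normalisation, the standard error of the difference is about 0.3 cycles. That gives only about a one-in-three chance of significance. I would need scatter nearer 0.25 cycles for dependable detection, which is optimistic for dissected nasal tissue and a low-abundance transcript.

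So I expect roughly a 1.4-fold rise, with Ct moving from 30 to about 29.5, overlapping groups and probably no significant difference, despite a real twentyfold local response. I wouldn't read that as an absence of TNF induction. To see the response, I'd reserve tissue for TNF in situ hybridisation alongside viral staining, or microdissect the infected patches.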